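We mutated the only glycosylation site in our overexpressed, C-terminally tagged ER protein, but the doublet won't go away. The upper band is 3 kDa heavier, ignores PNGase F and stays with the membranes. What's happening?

The upper band is most likely your protein with its signal peptide still attached. A signal peptide adds about 2 to 3 kDa, is unaffected by PNGase F and can hold the protein in the membrane. Your C-terminal tag detects both forms, and overexpression often outruns translocation or cleavage.

Assuming your protein has a cleavable signal peptide, I'd work through it in this order:

1. Transfect a half, a fifth and a tenth of your usual DNA, topped up with empty vector, and harvest at 24 hours. If the upper band shrinks relative to the lower one, overload is the cause, and less DNA or a weaker promoter is the fix.
2. Meanwhile, run the exact construct through SignalP. Cloning scars or a mutation near the cleavage site can impair processing at any expression level, so restore the native junction if it has changed.
3. Run a construct lacking the signal peptide as a size marker. It should match the lower band, while full-length protein translated in vitro without microsomes should match the upper one.
4. To locate the precursor, treat intact microsomes with about 100 µg/mL proteinase K for 30 minutes on ice, with and without 1% Triton X-100, and stop with PMSF. Use BiP as a luminal control. Assuming your tag is normally luminal, protection means the protein entered the ER but wasn't cleaved, while digestion without detergent means it is stuck on the cytosolic side.

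If cleavage stays poor at low expression, swap in an efficient leader, such as the Ig kappa signal peptide. If the doublet survives that too, consider O-glycosylation of the upper band or N-terminal clipping producing the lower one. Send both for mass spectrometry and request a semi-tryptic search to pick up the processed N-terminus.

Until it's resolved, quantify the bands separately, because a mislocalized precursor can distort turnover and interaction results.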